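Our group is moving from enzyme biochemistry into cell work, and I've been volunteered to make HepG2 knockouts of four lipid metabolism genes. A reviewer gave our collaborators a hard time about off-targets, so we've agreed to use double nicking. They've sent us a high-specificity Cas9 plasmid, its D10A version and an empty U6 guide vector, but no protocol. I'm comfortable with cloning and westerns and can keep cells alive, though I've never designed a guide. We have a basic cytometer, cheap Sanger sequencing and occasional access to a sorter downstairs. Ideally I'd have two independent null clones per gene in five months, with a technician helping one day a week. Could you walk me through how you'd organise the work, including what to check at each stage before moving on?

I'd screen at least three pairs per gene in bulk, then clone from the best two with no guide in common, so your independent nulls don't share off-targets. First ask which variant you have, since eSpCas9(1.1) and Sniper-Cas9 make good nickases, while HF1, evoCas9 and xCas9 tend to make weaker ones.

- In weeks 1 to 3, design and clone. Use CRISPOR or CHOPCHOP on an early coding exon shared by all isoforms. Choose 20-base spacers on opposite strands, with PAMs facing outwards and nicks about 40 to 70 bp apart (up to roughly 100 if needed). Keep candidates that need an extra 5′ G for U6, and test them in pairs. Verify the plasmids, test for mycoplasma and sequence a 500 to 700 bp parental amplicon to catch SNPs.
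- Meanwhile, optimise delivery with GFP. Try reverse lipofection with 500 ng DNA per well of a 24-well plate. Aim for 30% positive cells, and try nucleofection if you fall well short.
- In weeks 4 to 6, test pairs using 300 ng D10A, 75 ng of each guide and 50 ng GFP. Don't prescreen guides with the nuclease, since one that cuts poorly there can work well in a pair, where it only has to nick one strand. Sort at 48 to 72 hours, expand and analyse Sanger traces with ICE or DECODR. Look for at least 30% editing and freeze those pools. If everything is weak, try standard D10A before redesigning.
- In weeks 7 to 12, seed two or three 96-well plates per pair by sorting or limiting dilution. HepG2 clones poorly, so use collagen and 50% conditioned medium, and practise beforehand. Confirm that each colony starts from one cell.
- In weeks 13 to 16, genotype about 24 clones per gene, keeping those with only frameshift alleles. HepG2 is aneuploid, so resolve mixed traces by subcloning the PCR product.
- In weeks 17 to 20, confirm loss by western or enzyme assay, bank the clones and start cDNA rescue, your strongest answer to that reviewer.

Give your technician the minipreps and genotyping, and carry mock-edited clones as controls. If you recover only in-frame alleles, the gene may be needed for growth, so try supplying the missing lipid or using fresh edited pools.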